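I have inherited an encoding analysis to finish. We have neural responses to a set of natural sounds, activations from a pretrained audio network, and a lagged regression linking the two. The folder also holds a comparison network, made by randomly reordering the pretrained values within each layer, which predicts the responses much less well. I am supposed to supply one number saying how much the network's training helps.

That comparison network still carries weights of trained size. Scrambling them can lose stimulus information that small initial weights would preserve, possibly through saturation, and I would be counting that loss as learning. I'll instantiate the architecture with its default initialization under several seeds, keeping the fixed preprocessing and loading no trained weights or normalization statistics. Then I'll run the same lagged regression on the network's own input. Early untrained layers should roughly match it, and if they fall far short I'll look for saturated or silent units. Once that check passes, my number is trained minus freshly initialized.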